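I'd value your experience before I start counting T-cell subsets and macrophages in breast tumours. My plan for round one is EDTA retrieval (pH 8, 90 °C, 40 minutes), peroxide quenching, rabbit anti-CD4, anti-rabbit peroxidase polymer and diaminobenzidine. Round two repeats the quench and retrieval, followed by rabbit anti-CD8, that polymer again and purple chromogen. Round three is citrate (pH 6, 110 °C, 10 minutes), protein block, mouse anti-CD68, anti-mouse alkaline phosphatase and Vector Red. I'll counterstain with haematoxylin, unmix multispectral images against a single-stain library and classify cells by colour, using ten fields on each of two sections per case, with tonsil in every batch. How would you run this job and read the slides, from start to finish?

The CD4 signal begins as bound rabbit antibody and ends as insoluble diaminobenzidine. Leftover antibody could capture the second polymer and turn CD4 cells purple, but it would have to survive 40 minutes of hot EDTA and remain accessible beneath the deposit. Enough carryover to change cell identity is therefore unlikely. The repeated quench removes residual peroxidase activity, and round three changes both species and enzyme.

The deposits must then survive citrate at 110 °C and mounting. Diaminobenzidine will, as will a heat-stable purple with a compatible mountant. Some brown also lands on macrophages, which express CD4, but this is usually weak and leaves cytoplasmic CD68 readable.

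The sequence can run as planned. Prepare single-stain tonsil references, including haematoxylin alone, through all the heating steps, and confirm that omitting anti-CD8 leaves no purple. Stain the cases with batch tonsil, counterstain lightly and image ten systematically chosen fields per section, avoiding necrosis and folds. Unmix, segment nucleated cells and assign red cells as macrophages even when weakly brown. Among the remainder, count brown-rimmed lymphocytes as CD4 and purple-rimmed ones as CD8, reviewing mixed colours by eye. Report cells per square millimetre for each case, separately for tumour and stroma.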